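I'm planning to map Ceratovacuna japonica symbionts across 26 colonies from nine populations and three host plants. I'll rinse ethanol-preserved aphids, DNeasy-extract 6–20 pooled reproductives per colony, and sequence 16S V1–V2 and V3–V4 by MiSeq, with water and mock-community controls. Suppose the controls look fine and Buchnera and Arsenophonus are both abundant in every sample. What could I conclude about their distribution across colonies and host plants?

Let me think about what each sample represents. It's a pool of 6–20 reproductives from one colony, so a positive tells you that the colony carries the bacterium. It can't tell you that every aphid does, because a few heavily infected individuals could supply plenty of reads. Does that matter here? You're asking about colonies and host plants, so the pool is the right unit. Colony mates are also usually clonal relatives that inherit their symbionts maternally, which makes them a sensible group to combine.

Could something make both bacteria look universal when they aren't? Reagent contamination or reads leaking between libraries would generally give a low background, and you have abundant reads in every sample alongside clean water controls. Surface bacteria are a poor explanation too, given rinsed insects and two genera well known as internal symbionts. The mock community shows that the workflow recovers what it should, and seeing both in two 16S regions makes a primer or classification quirk unlikely. Primer bias and gene copy number will affect the read proportions, but you don't need exact proportions to establish presence.

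Buchnera everywhere is what I'd expect of an aphid's primary symbiont. Arsenophonus is the informative one, because facultative symbionts are often patchy among populations or associated with particular plants. Finding it throughout would fit a fixed, possibly obligate partnership, although whether the aphid needs it is a separate question for genomic or experimental work.

So you could conclude that Buchnera and Arsenophonus co-occur in all 26 colonies, across all nine populations and all three host plants, with no variation in presence by location or plant. Both are consistent members of the C. japonica symbiont community across the range you sampled.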